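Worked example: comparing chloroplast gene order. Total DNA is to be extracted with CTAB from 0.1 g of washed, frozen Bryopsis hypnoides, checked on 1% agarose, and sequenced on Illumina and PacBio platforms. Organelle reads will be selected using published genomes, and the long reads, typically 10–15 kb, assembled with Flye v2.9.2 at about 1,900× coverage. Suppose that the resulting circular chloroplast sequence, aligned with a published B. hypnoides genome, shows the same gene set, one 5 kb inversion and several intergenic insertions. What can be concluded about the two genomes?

If this comparison proved wrong despite a good gel, deep coverage and a closed circle, where would I look? My first suspect would be a Flye misjoin at repeats, since depth and circularity alone don't establish order. But reads of 10–15 kb can cross a whole 5 kb inversion with both flanks, and at 1,900× there should be hundreds that do. A false inversion would require the assembler to contradict those reads, or flanking repeats too long for them to bridge. That is unlikely, especially as Bryopsis plastomes lack the usual large inverted repeat. Insertions of up to a few kilobases would be spanned just as well.

Going back a step, I would consider read selection. Washing leaves Bryopsis's intracellular bacteria in place, and selecting by similarity can miss novel sequence. However, long reads recruited through conserved genes carry the neighbouring insertions with them. Bacterial DNA would need the same chimeric junctions in many independent molecules to enter the consensus, which is very improbable.

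The step that none of the new data can check is the published assembly. An error there would look like a biological difference, although nothing given suggests one. It would matter chiefly if I wanted to claim when, or in which lineage, the inversion arose.

I would conclude that the two genomes share their gene content but differ structurally, taking the published sequence as accurate. This isolate has a 5 kb segment reversed, including the order and orientation of any genes within it, and extra intergenic DNA. I would document that with reads spanning the junctions and with Illumina coverage. Two genomes alone cannot show which arrangement is ancestral, whether the insertions are gains here or losses there, or whether any difference affects function.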